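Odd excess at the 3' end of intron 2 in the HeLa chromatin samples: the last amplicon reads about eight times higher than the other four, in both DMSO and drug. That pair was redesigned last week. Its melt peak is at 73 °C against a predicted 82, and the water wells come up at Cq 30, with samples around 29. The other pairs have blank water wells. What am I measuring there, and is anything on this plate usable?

You are almost certainly measuring primer dimer. The product melts nine degrees below prediction and appears in water within a cycle of the samples, so the eightfold excess says nothing about intron 2. Discard that pair's data in both conditions, without trying to subtract the background.

The other four amplicons are usable for comparing DMSO with drug, provided their melts, reference assays and no-RT controls are sound. Their blank water wells argue against contamination of the shared reagents.

To confirm, run a sample well and a water well on a 3% agarose gel, alongside the product from about 10 ng of HeLa genomic DNA.

1. A band around 40 to 60 bp in both sample and water confirms dimer. Redesign the pair, avoiding complementarity at the 3' ends.

2. A band of the intended size in water means contamination, with a misleading melt prediction. This is less likely, but AT-rich intronic products can melt low. Remake the primer dilutions with fresh water, and reorder if the signal persists.

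I'd order two or three new pairs now, aiming for 80 to 150 bp products and primer melting temperatures near 60 °C. Keep the primers off the polypyrimidine tract and any Alu elements, and check them with Primer-BLAST. Moving 100 to 200 bases upstream often gives better sequence while still reporting on that end of the intron. Test them on a genomic DNA dilution series, and accept a pair with one peak, 90 to 110% efficiency, and water wells that are blank or at least five cycles later than your weakest sample.

While you wait, you could try the current pair at 100 to 150 nM with annealing two or three degrees higher, or use the old pair if it was serviceable. Only that position and the reference need repeating, and your existing cDNA will do.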